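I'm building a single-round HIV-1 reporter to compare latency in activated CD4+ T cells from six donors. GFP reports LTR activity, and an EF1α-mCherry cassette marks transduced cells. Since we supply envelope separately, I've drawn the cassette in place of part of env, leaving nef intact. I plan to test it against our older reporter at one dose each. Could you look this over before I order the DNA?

Move the cassette downstream of the second tat and rev coding exons, near the env/nef junction, and accept losing Nef. Disable env with a separate deletion. Your proposed site lies in the tat/rev intron, where a cassette can deplete both proteins and make most infected cells look latent.

Then titrate both reporters. Latency falls as inoculum rises, so compare the GFP-positive share of mCherry-positive cells at matched percentages of mCherry-positive cells.

Results on placement are mixed across labs, so check yours by measuring spliced tat/rev RNA, normalized to gag, against the unmodified parent.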